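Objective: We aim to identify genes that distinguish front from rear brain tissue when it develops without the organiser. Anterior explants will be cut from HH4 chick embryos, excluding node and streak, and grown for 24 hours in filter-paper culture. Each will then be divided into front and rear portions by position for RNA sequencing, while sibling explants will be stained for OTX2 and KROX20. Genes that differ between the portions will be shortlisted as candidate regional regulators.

The shortlist depends on position matching regional identity. In open, loosely confined explants, the separated neural plate halves often collide and fold back, putting OTX2 tissue behind KROX20 tissue. Dissecting by position would then mix or swap the samples. Spreading could contribute to the folding.

Before incubation, we will therefore push each slot shut with an eyelash knife, ring the explant closely with membrane burns made at 250°C, verify contact and record the axis. This maintains normal order through a day's culture at HH4. We will sequence only explants with healed midlines, dividing them according to that recorded axis.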